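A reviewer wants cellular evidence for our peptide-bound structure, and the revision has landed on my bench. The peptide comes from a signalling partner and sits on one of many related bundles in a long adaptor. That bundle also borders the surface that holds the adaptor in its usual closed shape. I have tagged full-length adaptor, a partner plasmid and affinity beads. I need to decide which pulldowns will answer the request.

Most people would delete the bundle and promise a weaker band. That assumes the other bundles stay equally accessible. Below saturation, recovery goes roughly as the sum of accessible fraction over dissociation constant for all sites. Cutting beside the closing surface could enlarge several terms while removing just one. I should therefore expect a faint wild-type and quite possibly a stronger deletion. Destabilising the bundle could do the same.

I will test necessity by changing the motif's buried hydrophobic residues to alanine. To locate sites, I will model the motif against each bundle with AlphaFold Multimer, trusting the ranking only if a known binder and non-binder separate. Then I will pull down with short fragments covering our bundle, the candidates and a predicted non-binder.

The full-length variants get at least three runs, normalised to captured bait, alongside tag alone. A motif-dependent gain, together with other binding fragments, would mean additional sites. I cannot claim opening until I have tried an independent activating mutation with and without the deletion.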